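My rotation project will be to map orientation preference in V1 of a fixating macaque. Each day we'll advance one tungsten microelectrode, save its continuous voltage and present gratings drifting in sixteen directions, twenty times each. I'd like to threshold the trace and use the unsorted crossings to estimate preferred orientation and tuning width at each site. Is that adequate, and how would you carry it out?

Yes, ordinary thresholding suits this experiment. Unsorted crossings need extra care when you correlate counts across a Utah array in macaque V1. There, many events coincide within ±0.5 ms on separate electrodes, and correlations are broadly higher unless the voltages are whitened across channels first. You will have one electrode, so there is no second channel to coincide with or whiten against.

1. At each site, let the tissue settle, locate the receptive field and centre the grating on it. Randomize the directions and include blank trials, so that slow drift won't resemble tuning.
2. High-pass the voltage at 300 Hz with a third-order Butterworth filter, running it forward and backward to avoid phase shifts.
3. Estimate the background noise as σ = median(|x|)/0.6745, where x is the filtered trace. Spikes disturb this estimate less than they disturb the standard deviation.
4. Choose a negative threshold, such as −4σ, and hold it fixed for all stimuli at that site. Align events to their minima and make sure each deflection counts once.
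5. Look over the waveforms, remove obvious movement artefacts and discard trials with broken fixation.
6. Count crossings during each presentation, shifting the window for response latency. Convert to rates, average the repeats and subtract the blank rate.
7. Average opposite directions, which turns your sixteen directions into eight orientations. Fit R(θ) = b + A exp{κ[cos 2(θ − θ₀) − 1]}. The preferred orientation is θ₀, and you can read the half-width at half-height from the fitted curve.
8. Resample trials within each direction and refit to obtain confidence intervals.

Describe the results as multiunit tuning, since several nearby neurons can contribute crossings, and go ahead with the simple threshold you proposed.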